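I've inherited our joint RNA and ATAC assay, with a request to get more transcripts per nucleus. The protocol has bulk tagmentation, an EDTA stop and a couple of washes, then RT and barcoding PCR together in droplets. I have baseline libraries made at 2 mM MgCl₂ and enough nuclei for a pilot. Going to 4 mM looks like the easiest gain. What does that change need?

ATAC reads from these droplets fall less often in peaks as magnesium rises, probably because Tn5 and free adapters persist through cleanup. So I'll pair 4 mM with 1 µM unamplifiable decoy duplex and 0.5 µM 3′-blocked oligo complementary to the adapter, all final and premixed before encapsulation. That should occupy both leftovers without costing RNA. Since the mechanism is inferred, I'll split one prep: 2 mM, and 4 mM with neither, either or both. At matched depth, I want nearly the old in-peak fraction alongside the higher UMI count.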